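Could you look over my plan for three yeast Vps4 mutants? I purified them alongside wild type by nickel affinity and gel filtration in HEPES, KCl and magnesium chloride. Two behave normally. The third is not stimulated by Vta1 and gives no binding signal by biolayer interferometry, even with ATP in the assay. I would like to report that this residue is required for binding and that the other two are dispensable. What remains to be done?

Repurify all four proteins both with and without ADP before making either claim. Variants can respond differently to purification without nucleotide, so one may lose binding while another's defect stays hidden. A few minutes with ATP cannot be relied on to erase that history, and your two assays share the same preparation.

Divide each batch of cells before lysis. Give one half 1 mM ADP in every buffer through gel filtration, keeping everything else identical. Record yields by Bradford, since ADP absorbs ultraviolet light. Match final ADP across assays, remembering that a twentyfold dilution carries over 50 µM.

Report specific activity alone, activity with saturating Vta1, and their ratio. Follow binding and dissociation with equal ATP in sample and running buffer. Compare each mutant with wild type purified the same way, using independent preparations.

If either preparation of the third mutant binds, that residue is not strictly required. Call the others normal only if both conditions agree. The evidence for this effect comes from one enzyme, so report both results and check them against the mutants' behaviour in yeast.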